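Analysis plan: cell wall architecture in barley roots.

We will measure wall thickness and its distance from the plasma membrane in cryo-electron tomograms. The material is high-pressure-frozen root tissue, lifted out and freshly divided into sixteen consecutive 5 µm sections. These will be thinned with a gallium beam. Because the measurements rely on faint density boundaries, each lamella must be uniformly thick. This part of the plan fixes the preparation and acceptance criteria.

Cap every section's top with organometallic platinum, for about 20 seconds, before polishing its leading face. Then polish through the cap at 1 nA and coat the face for about 60 seconds. Polishing uncapped sections is inadequate even at low current, probably because the top's roughness becomes grooves that disrupt the coating and streak the lamella.

The benefit is unquantified and outcomes differ between laboratories, so verify it on one section first. Accept the preparation if cryo-TEM shows void-free platinum along the front edge and minimal streaking behind it.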